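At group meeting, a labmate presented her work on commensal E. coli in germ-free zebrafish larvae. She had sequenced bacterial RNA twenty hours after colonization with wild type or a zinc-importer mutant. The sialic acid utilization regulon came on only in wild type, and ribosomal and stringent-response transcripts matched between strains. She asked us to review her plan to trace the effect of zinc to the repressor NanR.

Most of us would start by deleting nanR. However, the mutant may have become unable to induce genes at all, which matching ribosomal and stringent-response proportions cannot exclude. That possibility comes from macrophage work and needs testing in fish.

She should first pulse an unrelated inducible reporter in colonized larvae, one group shortly after entry and another at twenty hours, scoring the fraction of bacteria above vehicle background and checking viability. If live mutants lose their early response while wild type keeps it, they are quiescent. If both keep it, NanR merits attention.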